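On a quick reading, I'd take a clone missing from a sequencing census to be rare. Yet a strict match-to-reference filter can erase the dominant clone. Its reads all carry the same stretch of DNA and fail together, possibly because that stretch differs from the reference genome.

My general note is that when true cases share a departure from the standard, a rigid filter can remove the whole lot.

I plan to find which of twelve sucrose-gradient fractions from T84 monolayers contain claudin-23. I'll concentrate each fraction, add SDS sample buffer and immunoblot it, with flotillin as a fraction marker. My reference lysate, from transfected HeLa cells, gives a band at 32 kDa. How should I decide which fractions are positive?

If I require a match to HeLa, that lysate becomes my reference genome, and the native molecules could all fail together. In T84 lysates they run near 130 kDa, probably as SDS-stable oligomers. I could end up blaming the gradient for losing protein that I had simply ignored.

Transfected protein can't fix the native position, and I don't know how fractionation affects the high band. I'll therefore image whole lanes over 15–250 kDa. Before scoring, I'll put two independent knockdowns and a non-silencing control, all equally confluent, through the same preparation. A fraction will count as positive if it contains a band that both knockdowns reduce, at any mass.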